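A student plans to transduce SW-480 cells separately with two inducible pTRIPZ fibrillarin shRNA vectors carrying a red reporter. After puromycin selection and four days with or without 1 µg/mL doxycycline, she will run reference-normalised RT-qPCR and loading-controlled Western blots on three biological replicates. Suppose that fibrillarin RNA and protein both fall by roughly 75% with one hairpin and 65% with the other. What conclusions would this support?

In pTRIPZ, doxycycline switches on a transcript encoding both the red reporter and a hairpin. The hairpin is processed into a guide RNA that directs destruction of its matching mRNA, and existing protein then declines through turnover and cell division. Comparing each population with and without doxycycline holds the integration sites and selection history constant.

Induced cells also experience the drug, the reporter and the burden of hairpin processing, so could these lower fibrillarin by themselves? Both vectors share them, so agreement between hairpins does not settle that alone. Doxycycline at 1 µg/mL can affect mitochondrial translation and modestly slow growth, which might nudge down a ribosome biogenesis factor. To explain this result, however, it would have to lower fibrillarin three- to fourfold relative to both the reference RNA and the loading control. A general stress that strong would be expected to leave cultures visibly arrested or sick, which is unlikely with routine induction. By contrast, a 65–75% fall is just what working hairpins typically produce. An induced non-targeting hairpin would measure any small contribution and belongs in later phenotype experiments, but is unlikely to alter this reading.

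The results support inducible, partial knockdown of fibrillarin by both hairpins, leaving about 25% and 35% of uninduced RNA and protein at day four. Whether the first is really stronger depends on the spread among replicates. Both lines are suitable for studying the consequences of fibrillarin depletion.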